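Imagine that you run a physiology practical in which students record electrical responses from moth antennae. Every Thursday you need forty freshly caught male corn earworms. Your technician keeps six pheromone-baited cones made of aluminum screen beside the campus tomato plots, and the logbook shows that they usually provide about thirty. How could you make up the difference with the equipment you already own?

Remember that these animals also have eyes. Scent brings a male near, but he seems to find a pale object among dark leaves more readily than gray screen. Give the cone and its collecting chamber each a jacket of white cheesecloth, with the entrance and funnel unobstructed. Yellow serves well too.

Will that get you forty? Possibly, but the benefit swings from moderate to severalfold, for unknown reasons. Jacket three traps first, pair them with the other three, keep lures equal, and swap places nightly. Each trap's proportion of its pair's catch tells you whether the cloth helps here.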